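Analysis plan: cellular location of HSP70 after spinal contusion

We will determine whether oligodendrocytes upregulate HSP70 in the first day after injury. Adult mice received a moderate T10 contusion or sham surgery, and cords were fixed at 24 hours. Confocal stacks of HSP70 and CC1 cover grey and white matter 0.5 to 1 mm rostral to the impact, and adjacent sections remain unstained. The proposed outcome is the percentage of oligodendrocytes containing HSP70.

Define grey matter oligodendrocytes by nuclear SOX10 together with CC1, using adjacent sections co-stained for HSP70 and NeuN. CC1 alone is insufficient because neurons near a contusion can become positive by 24 hours, a change that sham tissue cannot expose.

Among CC1-positive cells, the HSP70-positive rate equals f × N + (1 − f) × O. Here f is the neuronal fraction, N is the rate in those neurons and O is the rate in oligodendrocytes. Newly labelled neurons could thus raise the total while O stays constant.

Existing evidence is slight and supplies no value for f, so we will estimate it from CC1 and NeuN overlap in both groups. Large cells with large, pale nuclei will be flagged as possible neurons even when NeuN is weak.

We will compare per-animal rates at matched distances, separately for confirmed oligodendrocytes and neurons. White matter, where CC1 remains usable, will be analysed independently. We will conclude that grey matter oligodendrocytes upregulate HSP70 only if confirmed cells show the increase. Should lineage staining fail, we will report unresolved cells that may be neurons.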